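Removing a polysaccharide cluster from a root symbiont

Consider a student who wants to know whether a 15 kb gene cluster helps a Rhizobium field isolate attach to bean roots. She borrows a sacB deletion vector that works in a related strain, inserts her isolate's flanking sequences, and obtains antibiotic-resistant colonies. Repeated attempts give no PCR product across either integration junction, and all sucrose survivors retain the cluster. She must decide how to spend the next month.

Such colonies arise when resistant cells grow without ever integrating the donor. Further sucrose screening cannot supply that missing crossover. She should use a replicating donor, with FRT-flanked resistance and GFP genes between the arms, and sacB and a red chromoprotein outside them. After growing transformants overnight without antibiotics, she selects on sucrose plus the cassette's antibiotic. Green colonies lacking red are checked by PCR from outside the arms, and Flp then removes the cassette. Support comes from limited Agrobacterium work, so she should first check replication, drug sensitivity and sucrose killing in her host.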